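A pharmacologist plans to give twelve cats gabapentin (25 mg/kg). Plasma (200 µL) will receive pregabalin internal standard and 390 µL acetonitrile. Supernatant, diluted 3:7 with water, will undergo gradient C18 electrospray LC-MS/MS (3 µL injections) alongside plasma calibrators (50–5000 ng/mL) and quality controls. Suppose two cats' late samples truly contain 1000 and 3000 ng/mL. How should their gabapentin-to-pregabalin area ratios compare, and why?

If I imagine this comparison coming out wrong despite passing calibrators and quality controls, I have to look at something those controls don't share with the samples: each cat's own plasma. Acetonitrile leaves salts and phospholipids behind, and pregabalin need not coelute exactly with gabapentin. Something in one cat could therefore suppress one compound more than the other, and controls made in pooled plasma would never show it.

How large would that effect need to be? To erase a threefold difference, gabapentin's response relative to pregabalin would have to fall by two thirds in one cat. Yet precipitation and dilution reduce the matrix roughly tenfold, so each injection carries the equivalent of only about 0.3 µL of plasma. Both compounds are small, similar amino acids with little protein binding, so they should recover alike and elute well before most phospholipids. I would roughly expect residual differences of several percent to 15%. Spiking each cat's predose plasma would expose an exception.

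I also wonder whether the higher sample could saturate the response, but it puts only about 0.9 ng on the column. Both concentrations lie within the calibration range, where the standards would reveal any curvature, so that isn't a hidden failure either.

I expect the 3000 ng/mL sample to give about three times the gabapentin-to-pregabalin area ratio of the 1000 ng/mL sample. Gabapentin's area scales with its concentration, both samples receive the same amount of pregabalin, and shared variations in recovery, injection and ionisation largely cancel. The absolute ratios depend on the internal standard amount and the two response factors, but their proportion should be close to 3:1.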